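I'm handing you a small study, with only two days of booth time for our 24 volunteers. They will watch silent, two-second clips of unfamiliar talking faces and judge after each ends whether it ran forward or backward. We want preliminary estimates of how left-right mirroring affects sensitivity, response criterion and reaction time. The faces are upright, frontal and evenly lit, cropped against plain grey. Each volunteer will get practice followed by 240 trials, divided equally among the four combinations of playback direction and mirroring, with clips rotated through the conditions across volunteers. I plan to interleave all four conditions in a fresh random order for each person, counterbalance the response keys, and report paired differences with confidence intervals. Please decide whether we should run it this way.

Let's start with whether the design can deliver sensitivity and criterion separately. That calculation needs a hit rate and a false-alarm rate for each condition, and interleaving can cause trouble when conditions share one pool of noise trials. Here, mirrored and unmirrored faces each have their own forward and backward trials, sixty of each per person, so both measures can be estimated.

Would mixing them push people toward a single decision rule and hide a criterion shift? They may well use one rule, since they can hardly tell that a stranger's face has been flipped. But if mirroring makes speech movements look less natural, that will still appear as more backward responses, which is the bias we want to measure. Blocking would let people recalibrate toward equal use of the keys and could erase it.

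Next I wonder whether flipping changes something besides the face. It would reverse a turned head, a side light or lettering in the background, and it would make a familiar person look odd. These are unfamiliar, frontal, evenly lit faces on grey, so those explanations fall away. Some clips will betray their direction through a blink or a jaw movement, but rotation spreads them across conditions, and key counterbalancing deals with any pull toward one hand.

Reaction time gives me more pause, because people may decide while the clip is still playing. A response after it ends therefore says little about how long the evidence took to accumulate. Still, every clip lasts two seconds, so the paired difference is a fair comparison of response latency in this task, and you aren't proposing to fit a model of the decision process.

That leaves the booth. At about five seconds a trial, testing takes twenty minutes, or perhaps thirty-five with practice and changeover. Twelve people a day then need seven hours. A small effect may remain uncertain with 24 volunteers, but preliminary estimates with intervals will show that honestly.

I'm confident the design fits the question, so run it as you've planned.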